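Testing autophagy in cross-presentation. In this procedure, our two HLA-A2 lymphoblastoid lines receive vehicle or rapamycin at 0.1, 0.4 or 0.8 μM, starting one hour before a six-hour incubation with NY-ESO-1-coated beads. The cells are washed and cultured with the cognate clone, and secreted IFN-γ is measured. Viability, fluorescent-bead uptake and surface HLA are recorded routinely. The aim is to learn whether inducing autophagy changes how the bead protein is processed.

1. Design around a drop in IFN-γ, and size it with a pilot, since supporting evidence is modest. Washing and normal routine checks do not exclude general suppression.
2. Duplicate every condition with minimal peptide giving a comparable, subsaturating response. Rapamycin can reduce this response too, although it requires no processing.
3. Compute each antigen's drug-to-vehicle ratio, then test ln(bead ratio / peptide ratio) against zero. This cancels suppression that scales both equally.
4. Assign a remaining difference to processing only after excluding altered uptake, which also affects beads selectively.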